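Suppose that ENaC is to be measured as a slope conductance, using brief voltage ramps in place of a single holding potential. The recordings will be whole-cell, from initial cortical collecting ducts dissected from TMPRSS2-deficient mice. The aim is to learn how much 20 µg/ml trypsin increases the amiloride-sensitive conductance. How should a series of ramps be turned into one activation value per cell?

Start with what contributes to the signal. Each cycle of washing out and reapplying 4 µM amiloride gives a difference in slope, G. With trypsin added at time zero, define R(t) = G(t)/G(−1), with time in minutes.

In this segment, the signal creeps upward even without trypsin. Call that drift d(t), so that a mock solution exchange gives:

R_mock(t) = 1 + d(t).

Trypsin activates incompletely cleaved surface channels, contributing a(t). Assuming that drift adds equally to both groups:

R_trypsin(t) = 1 + d(t) + a(t).

A plain before-and-after ratio therefore credits drift to the enzyme. Subtraction isolates the term we want:

a(t) = R_trypsin(t) − mean R_mock(t).

It remains to choose t. The response usually peaks within 3–5 minutes and then falls, so waiting for a steady conductance underestimates activation. The reading must be early, and identical in both groups for drift to cancel.

Follow a few treated and mock cells of this segment and genotype for 10–15 minutes, shifting the reading if the peak lies outside that window. Otherwise, report each treated cell's G(+3)/G(−1) minus the mock mean.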